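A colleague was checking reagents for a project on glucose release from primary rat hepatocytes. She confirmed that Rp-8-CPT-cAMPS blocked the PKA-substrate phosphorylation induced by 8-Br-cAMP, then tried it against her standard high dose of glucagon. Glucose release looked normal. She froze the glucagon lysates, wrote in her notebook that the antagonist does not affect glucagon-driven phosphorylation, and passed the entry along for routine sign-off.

The entry needs revising, because it draws a conclusion about phosphorylation from a glucose assay. High glucagon may activate far more PKA than maximal glucose release requires. Total substrate phosphorylation can therefore decline with no loss of output. Given her analog control, the frozen samples are more likely to show a partial reduction than no change.

She should blot them beside untreated and antagonist-only samples, adding an analog comparison of similar uninhibited intensity. The quantity to report is 1 − (glucagon-induced increment with antagonist)/(glucagon-induced increment without antagonist), with each increment measured from its own baseline.

She should also replace the single glucagon dose with a full series, reporting both the plateau and the ratio of inhibited to control EC50. Competition can raise the EC50 severalfold and leave the plateau untouched.

Support for this forecast is slim and comes from another cell type, so her blot must settle it. Until then, the notebook should say only that glucose release was preserved at the dose tested.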